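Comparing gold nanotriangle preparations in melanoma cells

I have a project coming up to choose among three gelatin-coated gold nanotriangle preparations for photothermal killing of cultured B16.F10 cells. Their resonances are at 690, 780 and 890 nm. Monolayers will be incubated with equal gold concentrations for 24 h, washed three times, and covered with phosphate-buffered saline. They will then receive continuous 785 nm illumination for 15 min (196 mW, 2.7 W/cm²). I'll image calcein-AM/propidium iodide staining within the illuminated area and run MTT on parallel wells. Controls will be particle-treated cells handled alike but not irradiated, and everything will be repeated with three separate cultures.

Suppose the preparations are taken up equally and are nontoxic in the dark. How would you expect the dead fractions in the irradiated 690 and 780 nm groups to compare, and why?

I would expect a higher dead fraction in the 780 nm group, with fewer calcein-positive cells and more propidium iodide-positive nuclei inside the illuminated area.

The 780 nm resonance almost coincides with the laser, whereas the 690 nm particles are excited 95 nm from their peak, on the falling edge of the band. With equal gold uptake, the 780 nm cells should absorb more power and become hotter. Clustering in endosomes can broaden and redshift the bands, so the 690 nm preparation may still heat appreciably, but the better-matched one remains the favourite. Thermal injury rises steeply with temperature above roughly 43 °C, so even a moderate difference in heating can produce a large difference in death. The exact fractions depend on gold loading, and the gap would shrink if both groups stayed below the damaging range or both were heated far beyond it.

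Since the controls are all unirradiated, it is reasonable to ask whether the laser could kill cells by itself. Water absorbs only about 2–3% per centimetre at 785 nm, so a few millimetres of saline takes up roughly 1–2 mW of your 196 mW, too little for harmful warming. B16.F10 cells can contain melanin, which adds some absorption, but a single cell layer is a very short path. Both groups also share the same cells and exposure, so any background heating would add to each and would not reverse their order. A difference between them can be attributed to the particles.

MTT should point the same way, with a lower signal for the 780 nm group. Your power and irradiance imply a spot about 3 mm across, so a whole-well reading will include unilluminated cells and show a smaller contrast than the images do.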